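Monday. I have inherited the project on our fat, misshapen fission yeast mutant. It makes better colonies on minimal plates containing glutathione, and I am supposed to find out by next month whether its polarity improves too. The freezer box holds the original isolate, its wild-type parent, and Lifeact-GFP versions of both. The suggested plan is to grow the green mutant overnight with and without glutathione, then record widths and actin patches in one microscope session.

That plan assumes Lifeact only watches. It changes actin dynamics, though, and might partly fix the shape itself, so I could be comparing two already rescued cultures. Scattered patches wouldn't reassure me, since shape can improve while they stay scattered.

So I need all four strains, with and without glutathione, and I'll start with the untagged pair. I'll check that growth improves in liquid, stain with calcofluor, and score width at the septum, septum curvature, septum number and brightness separately. Is the untreated green mutant slimmer than the original? That would mean suppression.

Per biological replicate, I'll take untreated minus treated width as rescue. Untagged rescue minus tagged rescue estimates masking, and needs a confidence interval. If the tag shifts baseline or response, I'll switch to untagged cells and phalloidin.

Breakdown might hide an effect too. I'll delete a glutathione-degrading enzyme, test twofold dilutions, and reimage alongside untreated double mutants. Needing more would suggest feeding, while stronger rescue would suggest intact glutathione acts.

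Masking rests on thin evidence from one mutant, so my own comparison has to decide.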